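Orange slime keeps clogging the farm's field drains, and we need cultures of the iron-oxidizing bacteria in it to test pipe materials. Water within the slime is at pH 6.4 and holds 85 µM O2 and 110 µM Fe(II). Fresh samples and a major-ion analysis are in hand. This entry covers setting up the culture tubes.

1. Match the medium's major ions, pH and alkalinity to the drain water, because generic medium can enrich less well.
2. Set a plain 0.5% agarose base, then a slanted FeS-agarose plug on one side, leaving a bare shelf. Cells sink with their oxides, and a full-width plug would land them on nearly anoxic FeS.
3. Add agarose-free medium under air, since oxygen declines with depth.
4. Measure O2 and Fe(II) at the shelf in uninoculated tubes, because cells will collect there. Adjust plug size or liquid depth toward the drain's values.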